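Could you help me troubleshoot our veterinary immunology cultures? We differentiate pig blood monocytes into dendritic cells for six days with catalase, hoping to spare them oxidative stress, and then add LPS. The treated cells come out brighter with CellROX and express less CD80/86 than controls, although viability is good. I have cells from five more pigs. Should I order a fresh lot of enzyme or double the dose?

Hold off on both, because working catalase could produce that pattern. In human monocyte cultures, prolonged peroxide removal can increase the intracellular oxidant signal, seemingly because cells step up production. Support is limited even there, so test it directly in pigs.

First, judge the enzyme by supernatant H₂O₂, using Amplex UltraRed plus peroxidase. Read CellROX in those same wells on day one and at harvest. For each pig, divide the treated median by the control median after subtracting their respective unstained backgrounds. Less peroxide outside with brighter cells means scavenging succeeded.

Most importantly, find out whether the internal rise explains your markers. Run vehicle, MitoQ and DPI, each with and without catalase. Try 20 nM MitoQ and 10 µM DPI, adjusting until the signal drops and viability holds. Recovery of CD80/86 implicates increased intracellular oxidants, meaning your supplement is working against its purpose. Similar or greater suppression suggests oxidant loss instead.

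Include inactivated enzyme and an endotoxin test. These reagents won't establish which oxidant is involved or where it originates.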